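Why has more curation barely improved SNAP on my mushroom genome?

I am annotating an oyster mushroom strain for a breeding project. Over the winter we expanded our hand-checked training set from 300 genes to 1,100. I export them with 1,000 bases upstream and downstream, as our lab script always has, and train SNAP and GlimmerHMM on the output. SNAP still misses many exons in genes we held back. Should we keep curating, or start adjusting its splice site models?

Try changing that 1,000 first. Long flanks can take as much as ten points or so off SNAP's exon sensitivity and specificity, enough to swallow the gain from several times more genes. The penalty also seems to grow with the training set. GlimmerHMM is much less affected, so it gives you no warning. Flanks teach the program what intergenic DNA looks like, and longer ones might include unannotated coding sequence, but that explanation is untested.

Make three versions of your training set, with 250, 500 and 1,000 bases each side. Adjust the coordinates and make sure no gene disappears. Build all six models, and predict along the chromosomes holding some tuning genes that you excluded from training.

Judge only the stretch from each curated start to its stop, since calls outside it could be real. An exon needs both ends exact. Compare correct/reference and correct/predicted, and keep a separate winner for each program.

Your fungus may prefer a different length from other genomes, and a point or two may be noise. Resample the training genes to see whether the order holds, then evaluate once on a chromosome kept out of both training and tuning.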